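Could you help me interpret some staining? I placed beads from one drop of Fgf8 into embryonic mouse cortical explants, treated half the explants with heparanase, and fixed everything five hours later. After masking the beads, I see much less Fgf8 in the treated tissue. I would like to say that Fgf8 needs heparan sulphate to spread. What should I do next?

Unmask the beads first. In tissue stripped of heparan sulphate, they can lose about half their signal within hours, and an initially stronger gradient can almost disappear.

Fix both groups in parallel at one, two and five hours. Measure a thin band just inside each bead's edge at one unsaturated exposure, subtracting blank-bead background. Compare gradients at times when bead signals still match, and report any later depletion. Dividing by final bead brightness is unvalidated because earlier release also built the gradient. A depleted endpoint alone cannot separate source from tissue effects.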